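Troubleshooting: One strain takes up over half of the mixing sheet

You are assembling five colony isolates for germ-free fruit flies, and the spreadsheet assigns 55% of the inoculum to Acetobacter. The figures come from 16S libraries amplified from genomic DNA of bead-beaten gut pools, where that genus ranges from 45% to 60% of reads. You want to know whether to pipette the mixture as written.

An oversized leading share is a concern when it comes from RNA reads, since ribosome-rich cells look more numerous than they are and can be supplied in harmful excess. Your libraries came from DNA, so that distortion is absent, and 55% lies within the surveyed range.

Proceed as written. Equalize the cultures' viable densities and use 550 µL of Acetobacter per millilitre of mixture, dividing the remainder as calculated. Experience with survey-based recipes differs among labs, so make the usual check of survival and weight against germ-free flies and flies with their natural community.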